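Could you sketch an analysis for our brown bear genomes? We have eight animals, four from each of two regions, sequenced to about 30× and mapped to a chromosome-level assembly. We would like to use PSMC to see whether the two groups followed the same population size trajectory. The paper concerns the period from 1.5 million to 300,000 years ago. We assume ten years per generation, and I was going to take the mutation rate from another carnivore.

A rushed figure would give the dates more certainty than they deserve. They scale with generation time divided by the per-generation mutation rate, so a borrowed rate that is double the true one halves them all.

The standard interval pattern will serve you well. Choosing among unsplit and split patterns for each genome matters when the recent curve is being interpreted, because dividing the first interval can add or remove a false peak there. Your window ends 30,000 generations before the present, well clear of that part of the curve. I would proceed as usual.

1. Call a diploid autosomal consensus for each bear. Mask poorly mapping regions and sites below about a third of, or above twice, the mean depth. Use the same rules throughout, because missed heterozygotes can shift curves apart.

2. Convert each consensus with `fq2psmcfa -q20`.

3. Fit every animal with `psmc -N25 -t15 -r5 -p "4+25*2+4+6"`.

4. Break each input into chunks with `splitfa`, and run 100 bootstrap replicates using `-b` and the same settings.

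5. Scale all eight bears with one mutation rate and your ten-year generation time. Check that the borrowed rate is expressed per generation, and plot the window your paper covers.

6. Compare the variation within each region with the separation between regions. Give weight to differences that continue over several intervals, recur among a region's bears and exceed the bootstrap spread. Overlapping curves are consistent with a shared history, which may simply reflect a common ancestral population. Remember that population structure also affects Ne.

7. Replot with the lowest and highest plausible rates and generation times, and report dates as ranges. This requires no new fits.

Common rescaling will not alter whether the two groups match, but it could easily move a decline from one glacial cycle into another. Be cautious about naming a climatic cause.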